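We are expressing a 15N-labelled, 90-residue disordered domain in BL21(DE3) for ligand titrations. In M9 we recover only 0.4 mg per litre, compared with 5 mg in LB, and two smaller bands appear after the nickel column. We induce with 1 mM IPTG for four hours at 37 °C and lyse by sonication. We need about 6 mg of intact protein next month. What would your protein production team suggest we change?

We'd grow the cells in LB, transfer them to labelled medium for a shorter induction, and purify under denaturing conditions. The smaller bands are probably proteolytic fragments, and a disordered domain has no fold to lose.

Grow 4 litres to an OD600 of about 0.7, pellet gently, wash in M9 salts and resuspend in 1 litre of M9 containing 1 g 15NH4Cl, 4 g glucose, magnesium, trace metals and thiamine. Allow an hour's recovery in well-aerated flasks, then add 0.5 mM IPTG. First compare two hours at 37 °C with overnight at 18 °C in 50 mL cultures.

Lyse in 8 M urea or 6 M guanidine at pH 8, which suppresses proteases and recovers insoluble protein, and keep urea in the nickel washes. Remove remaining fragments by ion exchange or reversed-phase HPLC. Heating the lysate at 90 °C for ten minutes is a good alternative if your domain stays soluble.

To locate the damage, run an anti-His blot of cells boiled directly in sample buffer alongside the lysate and eluate. Fragments already in the cells call for shorter induction or a SUMO or GB1 fusion, so order that construct now as a fallback. Bands that don't blot may be host contaminants.

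Scale from the pilot yield to aim for 10 mg, and confirm integrity and labelling by intact mass.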